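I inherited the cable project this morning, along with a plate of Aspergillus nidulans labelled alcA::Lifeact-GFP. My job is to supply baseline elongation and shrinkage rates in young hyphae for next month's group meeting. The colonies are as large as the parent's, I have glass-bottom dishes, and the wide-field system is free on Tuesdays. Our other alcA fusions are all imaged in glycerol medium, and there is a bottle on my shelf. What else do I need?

I need to think about dose first, because Lifeact stabilizes filaments. Mere derepression on glycerol makes enough to cut cable elongation to about a sixth of normal. Colony size wouldn't reveal that, so my healthy plate is no reassurance.

I can get below the glycerol level by setting an inducer against a little repressor. I'll make minimal medium with 2% threonine and 0.01% glucose, incubate overnight at 28°C, and image without changing it. The glucose needs care. If I omit it, I'll get swollen tips and actin meshes, and at 0.1% I'll see almost nothing.

The recipe hasn't been widely tested, so I'll also try 0.005% and 0.02% in my dishes and keep the dimmest condition I can track. Since cells consume glucose, I'll fix spore number, volume and incubation time.

Then I'll film for 45 s at 150 ms intervals and calculate length change over time for each in-focus growth or shrinkage episode. I'm hoping for 2–5 µm cables moving at about 0.4–0.6 µm/s. If they're long and sluggish, I'll nudge the glucose upward.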